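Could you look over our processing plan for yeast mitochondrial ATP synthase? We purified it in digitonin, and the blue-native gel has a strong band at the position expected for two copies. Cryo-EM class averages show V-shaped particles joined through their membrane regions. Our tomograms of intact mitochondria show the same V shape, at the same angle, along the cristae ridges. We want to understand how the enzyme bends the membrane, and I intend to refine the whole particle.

Dismissing these dimers as a detergent artifact would throw away the structure you need. Artificial pairing arises after extraction, sometimes in orientations impossible within a membrane, and 200 mM arginine from solubilization through affinity elution can reduce it. Your tomograms show that this arrangement exists before any detergent is added, so keep your purification unchanged. Refine the whole dimer, then refine locally around the membrane interface. Fit the resulting map into the tomographic density to relate the dimer angle to the curvature of the ridge.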